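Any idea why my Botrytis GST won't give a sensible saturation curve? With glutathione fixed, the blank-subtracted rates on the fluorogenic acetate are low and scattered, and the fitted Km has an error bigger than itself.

Most likely the enzyme adds little to a large blank, because glutathione itself cleaves these esters. You are then fitting the noisy difference between two similar rates.

- Lower the background with pH 6.5 to 7 phosphate and 1 mM fresh glutathione. Add the ester last, with matched blanks at every concentration.
- If the rates never level off, Km may exceed your range. Try eight twofold dilutions from the highest soluble concentration, keeping DMSO constant.
- If the top points sag, check for precipitation, and spike in product to detect quenching.
- Try omitting glutathione, blank included (2 µM enzyme, pH 8, one hour). Fungal class A GSTs can slowly cleave methylumbelliferyl acetate without it, and it suppresses some. If yours responds, fit that curve separately.

First, try 1, 3 and 10 times your enzyme concentration at one substrate level. Net initial rates should scale, ideally reaching several times the blank. If they don't, check the protein with CDNB, though not every GST accepts it. If the curve is clean but straight, report kcat/Km from the slope.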